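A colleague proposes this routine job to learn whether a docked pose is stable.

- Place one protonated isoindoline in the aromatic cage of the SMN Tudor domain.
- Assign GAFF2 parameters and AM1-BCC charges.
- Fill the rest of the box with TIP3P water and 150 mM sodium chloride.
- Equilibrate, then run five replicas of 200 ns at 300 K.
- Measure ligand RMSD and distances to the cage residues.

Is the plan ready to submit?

Count the ligand copies first. This box holds one, so the standard setup is appropriate. Uneven mixing becomes a concern when protonated isoindoline serves as a cosolvent, layered around a protein at roughly 1 M, where its rings probably stack on one another. That use calls for a mixing check from a dispersed start and possibly added repulsion between probes. Your ligand has no second copy to associate with, and its contacts with the cage are what you want to measure. Keep the parameters unmodified and submit the five replicas.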